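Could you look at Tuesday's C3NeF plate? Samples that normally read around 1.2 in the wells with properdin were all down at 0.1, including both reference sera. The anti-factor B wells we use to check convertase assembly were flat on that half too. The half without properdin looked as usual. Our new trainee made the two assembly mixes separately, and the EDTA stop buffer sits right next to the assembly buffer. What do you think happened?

My best bet is that the properdin mix was made in EDTA stop buffer. Factor B needs magnesium (or nickel, if you use it) to bind C3b, so EDTA would leave no convertase for either the patient IgG or anti-factor B to detect. The normal half largely clears your shared reagents and detection steps. The readings alone can't prove a swap, though.

Next most likely is that factor B was left out of that mix, or the metal if you add it separately, which would look identical. Missing factor D fits less well because C3bB can still form and usually gives some anti-factor B signal. Inactive properdin should simply have made those wells resemble the other half, although a properdin aliquot diluted in EDTA buffer could cause this failure.

If any suspect mix remains, add magnesium to about 5 mM above the possible EDTA concentration, keeping the pH neutral, and test it on C3b-coated wells with anti-factor B. Alongside it, run the untouched mix, a portion with extra factor B, and fresh mixes with and without properdin. Rescue by magnesium points to EDTA or omitted metal, and rescue by factor B points to its omission. An old mix may have deteriorated, so no rescue is inconclusive. Ask the trainee to walk you through the bottles and volumes too, as that may settle it in a minute.

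With no leftovers, just run the fresh mixes on a strip with one reference serum. If both work, repeat the samples with both conditions on one plate and treat Tuesday's properdin results as invalid. If only the properdin mix fails again, check its diluent and try a new aliquot.

For future plates, make one master mix, split it, and add properdin to one half and buffer to the other. Put colored tape on the stop buffer and keep it off the bench until needed.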